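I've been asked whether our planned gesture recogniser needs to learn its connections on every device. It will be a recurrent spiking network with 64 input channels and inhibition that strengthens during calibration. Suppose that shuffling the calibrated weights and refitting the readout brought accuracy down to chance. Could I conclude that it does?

I would be inferring necessity from one sweeping change. Parts often serve several purposes, so the failure might come from something I never meant to remove. Replacing every aromatic residue in the protein TDP43's disordered segments makes its droplets seem necessary for splicing, although a narrower change abolishes droplets and mostly preserves splicing.

My shuffle could leave hard-driven neurons with too little inhibition, probably destabilising the network. I might then demand learning hardware that we don't need.

So collapse wouldn't establish that the gain requires learned connections. I'll draw never-trained weights from the initial distribution, scale inhibition to the calibrated excitation/inhibition balance, and freeze them. After checking that firing statistics match, I'll fit a fresh readout. If held-out accuracy is comparable, setting the balance is enough for these gestures.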